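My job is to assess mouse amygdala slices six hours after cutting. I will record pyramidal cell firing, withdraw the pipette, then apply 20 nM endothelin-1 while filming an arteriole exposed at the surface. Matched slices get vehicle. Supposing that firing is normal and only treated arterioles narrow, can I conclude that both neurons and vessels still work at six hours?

The familiar worry is poor peptide penetration, but my arteriole lies open to the bath.

More interesting is the strong dose reaching the whole preparation, since disturbing a cell's surroundings can pass for a specific loss of function. At 1 nM and above, endothelin-1 constricts vessels in these slices, unsettles recordings, probably by moving tissue, and abolishes spikes. If I were measuring its action on neurons, I would have to stay near 200 pM.

For that to fool me, though, I must collect spikes after the peptide arrives. Mine will already be saved and the pipette gone. The tissue may well shift, but my only remaining measurement is the constriction itself.

So that outcome would show that the sampled neurons can fire and the arterioles can contract. I'll keep 20 nM and compare vessel diameters with vehicle as planned.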